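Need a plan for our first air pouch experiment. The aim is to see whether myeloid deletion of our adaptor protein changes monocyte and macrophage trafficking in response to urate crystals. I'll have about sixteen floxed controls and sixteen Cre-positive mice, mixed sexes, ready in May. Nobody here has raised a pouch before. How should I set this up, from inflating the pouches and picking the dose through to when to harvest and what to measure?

I'd compare genotypes at 24 hours after 3 mg of urate crystals, when monocytes are well represented. Use twelve crystal and four PBS mice per genotype, balanced by sex. First, practice on spare mice and check 6, 24 and 48 hours to confirm the timing.

- On day 0, under isoflurane, inject 3 to 5 mL of 0.22 µm filtered air under the shaved skin of the upper back with a 27G needle. Pinch the hole as you withdraw.
- On day 3, reinflate with 2 to 3 mL.
- On day 6, inject endotoxin-free crystals in 1 mL PBS through a 21G needle. Use one lot and resuspend before every mouse, since they settle quickly.
- At harvest, euthanize, inject 3 mL cold PBS with 2 mM EDTA, massage and record the recovered volume.

Run flow with counting beads, viability dye, CD45, CD11b, Ly6G, Ly6C, CD64 and F4/80, and report cells per pouch. Freeze supernatant for IL-1β, CXCL1 and CCL2, since reduced crystal sensing can mimic poor trafficking, though these peak nearer 6 hours. Collect blood to check monocyte supply and pouch lining to look for retained macrophages.

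Confirm deletion, remembering that LysM-Cre also hits neutrophils. Exclude collapsed pouches while blinded, and watch males for fighting, which ruins pouches.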